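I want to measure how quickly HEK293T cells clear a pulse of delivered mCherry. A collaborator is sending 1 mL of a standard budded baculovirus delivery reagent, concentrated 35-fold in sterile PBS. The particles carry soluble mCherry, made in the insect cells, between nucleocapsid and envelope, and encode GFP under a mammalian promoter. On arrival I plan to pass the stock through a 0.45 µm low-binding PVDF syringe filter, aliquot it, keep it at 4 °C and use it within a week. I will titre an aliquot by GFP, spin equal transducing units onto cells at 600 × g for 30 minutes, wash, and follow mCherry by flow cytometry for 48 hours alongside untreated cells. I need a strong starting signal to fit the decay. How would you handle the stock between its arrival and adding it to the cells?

Your starting signal depends on how much ready-made mCherry reaches the cells, so I would judge each handling step by what it does to that cargo. A week at 4 °C in the dark worries me little. Budded baculovirus keeps well in the cold, mCherry is stable, and you avoid the envelope damage that freezing can cause. Gentle aliquoting should also be harmless.

The filter is harder to justify. A single particle is roughly 300 nm long and much narrower, so it should pass, and low-binding PVDF limits adsorption. But concentrating baculovirus and resuspending it in PBS tends to produce clumps, which a 0.45 µm membrane retains. With only 1 mL, the liquid left in the housing matters too. Forcing the stock through a partly blocked membrane might also damage envelopes, which are all that holds the soluble mCherry in, although I am less sure of that than of the losses.

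Would titrating afterwards put this right? It would let you compensate for lost transducing units, provided enough stock remained. However, GFP reports delivery of a genome, and one genome can make a cell bright, whereas a red signal requires the protein from many particles. You could have a respectable GFP titre and still start barely above the untreated cells. The signal would then sink into autofluorescence early, leaving too few points to fit, especially as cell division dilutes it further.

In return, filtration offers you little. The stock comes in sterile PBS, and a 0.45 µm membrane would not guarantee sterility anyway. It could remove fluorescent insect cell debris, but nothing you describe suggests enough of that to risk your whole supply.

I would skip the filter, resuspend gently, aliquot aseptically, and keep the stock dark at 4 °C for use that week. When you titre it, also read mCherry in one well just after the spin and wash, and choose your dose from that. I cannot predict how much filtering would lose, but the loss would be irreversible.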